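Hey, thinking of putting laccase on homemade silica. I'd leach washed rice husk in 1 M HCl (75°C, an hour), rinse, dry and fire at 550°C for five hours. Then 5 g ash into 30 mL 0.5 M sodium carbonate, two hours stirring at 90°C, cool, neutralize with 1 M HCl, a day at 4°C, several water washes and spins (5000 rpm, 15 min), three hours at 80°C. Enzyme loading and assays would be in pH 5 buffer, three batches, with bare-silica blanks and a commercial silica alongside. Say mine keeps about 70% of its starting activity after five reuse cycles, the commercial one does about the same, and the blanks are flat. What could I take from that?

That carbonate will dissolve only part of the ash, and without filtration you'll have precipitated silica mixed with residual ash. Would that matter? After acid leaching and firing, the residue is itself mostly amorphous silica, so it's still a reasonable support. The washes and pH 5 buffer should handle leftover salt and alkali, and flat blanks show that the solid isn't generating the signal.

So you could conclude that your rice husk silica carries active, reusable laccase and retains activity about as well as the commercial silica under these conditions, with both keeping roughly 70% after five cycles.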